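Reporter assays on epithelial sheets are designed to count the cells that take up a delivered gene. Stray cells lying on top may also light up, and a flattened image merges them with the sheet, exaggerating delivery. Side views reveal which cells belong.

RNA profiling of vesicles from infected cultures has a related weakness. Virus particles collect with the vesicles, so their RNA is listed as cargo unless moderate heat and an RNA-digesting enzyme remove it first. In each case, being close is mistaken for belonging.

**Worked case**

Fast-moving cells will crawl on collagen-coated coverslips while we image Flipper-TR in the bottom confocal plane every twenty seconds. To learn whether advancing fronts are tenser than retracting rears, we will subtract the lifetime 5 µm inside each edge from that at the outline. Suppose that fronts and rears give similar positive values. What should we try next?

The outline is a boundary, where the instrument may not resolve the target from what adjoins it. Any distinct signal from the neighbour is then misassigned. Here the adhered membrane corresponds to the sheet or the vesicles, and the intruder is probably free membrane rising through the optical slice. We would wrongly call the rear tense. Unlike virus, this membrane cannot be destroyed selectively, so we must measure its contribution.

On glass, free membrane reads about 0.25 ns above adhered membrane, and every class of edge has a high-lifetime rim of 1–2 µm that does not need actin dynamics. Protrusion produces a much longer, roughly linear decline, and the 5 µm reference lies within it.

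Extend the profiles to at least 10 µm, separating advancing and retracting sectors at ±0.2 µm/min. Subtract profiles from shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Beyond the rim, expect a slope at the front and a low plateau at the rear.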